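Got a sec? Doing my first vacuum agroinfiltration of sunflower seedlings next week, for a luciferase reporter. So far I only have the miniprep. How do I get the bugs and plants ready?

Transform Agrobacterium today, as colonies take two to three days at 28°C. GV3101 is a reasonable choice (with pSoup for pGreen vectors). Select for your plasmid and confirm by colony PCR. Sow now too, in two or three batches, aiming for seedlings about three to seven days past germination.

Grow a starter, then a larger overnight culture. Resuspend to OD600 0.8 in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone, rest for two to three hours, and add 0.02% Silwet.

Submerge the cotyledons, apply vacuum for two to five minutes and release slowly, repeating until they look water-soaked. Keep them humid and dark overnight, and assay on day two or three.

Include 35S and empty vector controls, ideally with intron-containing luciferase to exclude bacterial signal, and practise with buffer first.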